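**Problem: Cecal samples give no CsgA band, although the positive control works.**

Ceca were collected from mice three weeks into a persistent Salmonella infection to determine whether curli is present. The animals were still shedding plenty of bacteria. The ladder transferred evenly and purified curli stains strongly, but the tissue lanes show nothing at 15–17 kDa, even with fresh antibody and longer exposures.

**Possible cause:** The fibers never left the well. Tissue curli can outlast a single formic acid treatment even when the control dissociates.

**Remedy:** Under a fume hood, suspend the washed insoluble fraction in 500 µL of 90% formic acid. Freeze it (−80°C, 1 hour) and lyophilize it (24 hours). Perform this sequence three times with fresh acid. Blot with the wells attached, and look for monomer and dimer.

**Check:** Three sequences are not known to release everything. If only the well stains, and uninfected tissue is clean there, add more before recording a result.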